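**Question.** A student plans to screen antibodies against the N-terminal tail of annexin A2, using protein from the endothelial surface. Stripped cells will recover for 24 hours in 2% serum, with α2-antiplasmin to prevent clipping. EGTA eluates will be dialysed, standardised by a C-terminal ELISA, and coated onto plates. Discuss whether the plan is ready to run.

**Model answer.** Carried-over EGTA might seem a threat to the screen, but dialysis removes it.

The weakness is that a single pathway is controlled, while the quality check cannot tell how the material was processed. If a second pathway is operating, it goes unnoticed. Thus some bacteria engineered to put phosphoserine into a protein give excellent yields even when that step mostly fails, because ordinary amino acids are inserted instead.

Here plasmin is the controlled pathway, and any other protease in the medium is free to remove the tail. The ELISA, like yield, counts good and bad molecules together. The student would overestimate the intact antigen on each plate, and might reject useful antibodies as weak.

The plan is therefore not ready. In endothelial cultures with serum, the roughly 33 kDa clipped form can arise mainly from a chymotrypsin-like activity, probably in the serum itself. Plasmin makes a fragment of almost that size, so inhibiting either enzyme alone still leaves shortened protein.

The recovery medium should contain both 30 µM chymostatin, added fresh because it is short-lived in water, and 0.66 µM α2-antiplasmin. Each batch should then be blotted with a C-terminal antibody, using lysate of stripped cells as the full-length reference. Only batches running almost entirely at 36 kDa should be used for coating.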